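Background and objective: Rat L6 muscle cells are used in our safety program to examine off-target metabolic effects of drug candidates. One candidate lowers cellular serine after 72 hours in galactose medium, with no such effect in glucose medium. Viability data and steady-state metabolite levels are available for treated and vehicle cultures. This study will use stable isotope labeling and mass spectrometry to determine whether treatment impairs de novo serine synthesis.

The conventional design would refeed with labeled glutamine or galactose, but refeeding perturbs the cultures, and neither nutrient is an efficient route into 3-phosphoglycerate (3-PG). We will instead pulse with [U-¹³C₆]glucose, keeping exposure brief so that the galactose-induced state can persist.

After 72 hours of treatment, concentrated tracer will be added to each well's existing medium. A pilot will set the minimum dose giving strong 3-PG labeling. At least three wells per arm will be quenched at each of 10 and 30 minutes.

The endpoints are phosphoserine and serine enrichment, defined as M+3 divided by summed M+0 to M+3 after natural-abundance correction. Interpretation requires substantial 3-PG enrichment. Should it differ between arms, endpoints will be divided by it as an approximate normalization. Reduced enrichment with treatment will indicate a restriction downstream of 3-PG.

Because the design is not validated in L6 cells, unpulsed wells will be checked for 3-PG accumulation and product depletion. We will not report absolute flux, and a negative result will not exclude an effect rapidly reversed by glucose.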